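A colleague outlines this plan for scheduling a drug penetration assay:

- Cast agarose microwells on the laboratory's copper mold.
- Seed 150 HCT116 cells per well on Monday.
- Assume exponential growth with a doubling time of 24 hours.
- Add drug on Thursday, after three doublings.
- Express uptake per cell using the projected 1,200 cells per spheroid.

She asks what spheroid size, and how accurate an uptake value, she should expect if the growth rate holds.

Review: At that growth rate, 1,200 cells is a ceiling. The projection assumes that all 150 cells join the spheroid, yet agarose wells cast on copper can strand around a tenth to a half of them on the sidewalls. Most of those would still be off the bottom on Thursday.

The spheroids could therefore start with about 75 to 135 cells and reach roughly 600 to 1,100. Dividing their drug content by 1,200 would understate uptake per cell by as much as half. More replicates would not expose the error, because they would all share the same assumption.

Please don't substitute a midpoint from that range. Add a short pilot with your own wells:

1. Make several test dispenses and count them to establish actual delivery.
2. Seed about five wells set aside for inspection.
3. About two hours later, start at each rim and focus downward, counting every cell that is separate from the aggregate. This is the essential step, since a sharp picture of a tidy spheroid says nothing about the walls above it.
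4. Inspect them again the next day.
5. Subtract the outside cells from the delivered cells. Record seeded and starting numbers separately, noting when you counted.
6. Project Thursday's size as the starting number multiplied by eight, and use that in the uptake calculation.

Should virtually every cell be in the aggregate, the delivered count stands and the wells need no change. Modest losses can be handled by the subtraction alone.

For large losses that last overnight, try air-shaped agarose wells first, since trapping can survive polishing or coating the mold. HeLa cells all settle to the bottom of air-formed, U-shaped wells within about five minutes, and running both types together will show whether your line benefits.

I recommend running the pilot first and setting the dosing day from the measured starting number.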